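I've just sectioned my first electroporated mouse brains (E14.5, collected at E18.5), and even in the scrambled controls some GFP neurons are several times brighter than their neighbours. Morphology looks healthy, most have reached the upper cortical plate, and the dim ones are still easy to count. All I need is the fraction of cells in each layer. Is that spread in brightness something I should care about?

No, that spread is normal after in utero electroporation. Progenitors take up different amounts of plasmid and dilute it with each division, so neighbouring neurons can easily differ severalfold. Healthy cells mostly reaching the upper cortical plate by E18.5 is what you want from an E14.5 control.

Go ahead and count, scoring each GFP-positive cell body once regardless of brightness. Set the imaging so that dim cells are clear, even if the brightest saturate a little, and use the same settings and inclusion rule for every group. Check against DAPI where bright cells overlap, because they can hide a neighbour.

Draw your boundaries on the DAPI channel, ideally blind to condition. Upper layers are still forming at this age, so the ventricular and subventricular zones, intermediate zone, and lower and upper cortical plate make practical divisions. Ten equal bins from ventricle to pia also work well if the borders are unclear.

A reasonable target is three sections per brain and a few hundred cells in total, from at least three to five brains per condition across two or more litters. Calculate the fractions per brain and treat each brain as one replicate. Keep the cortical region and rostrocaudal level matched, since lateral cortex develops ahead of medial cortex and that can masquerade as a migration difference.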